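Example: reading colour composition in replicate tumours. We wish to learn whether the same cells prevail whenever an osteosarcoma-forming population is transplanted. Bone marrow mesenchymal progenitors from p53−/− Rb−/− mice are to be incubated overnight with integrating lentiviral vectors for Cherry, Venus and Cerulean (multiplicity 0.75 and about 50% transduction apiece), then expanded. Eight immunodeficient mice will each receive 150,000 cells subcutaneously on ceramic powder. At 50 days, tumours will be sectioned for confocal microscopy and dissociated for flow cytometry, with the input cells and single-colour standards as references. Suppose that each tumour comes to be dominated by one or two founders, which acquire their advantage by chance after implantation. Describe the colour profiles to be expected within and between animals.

With three independent labels at about 50% each, the input contains eight classes of roughly 12.5% apiece: three single colours, three pairs, one triple and one unlabelled. Copy number and integration site add variation in shade. A founder passes its vectors to its descendants, so its expansion produces a patch of one hue in sections and a tight cluster on flow cytometry.

Could fading or a burden from the labels imitate this? Integrated vectors are not diluted by division, and the three proteins are usually tolerated at these low copy numbers. Some silencing may occur, but silencing or toxicity would nudge all eight tumours in the same direction, towards dimmer cells or away from a particular protein. Neither would turn a broad mixture into a different narrow cluster in each mouse, so neither changes the expected pattern.

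Because the advantage arises by chance after implantation, each mouse makes an independent draw from the input. With only eight broad classes and eight mice, some repeats are expected, and about one winning founder in eight will be unlabelled.

Within each animal, therefore, expect one or two dominant hues forming large patches, with matching flow clusters and a minor remainder of mixed colours. Between animals, expect the dominant hues to differ unpredictably, with occasional coincidences and no class winning consistently. Every tumour will be much less diverse than the input, but the same cells will not prevail each time.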